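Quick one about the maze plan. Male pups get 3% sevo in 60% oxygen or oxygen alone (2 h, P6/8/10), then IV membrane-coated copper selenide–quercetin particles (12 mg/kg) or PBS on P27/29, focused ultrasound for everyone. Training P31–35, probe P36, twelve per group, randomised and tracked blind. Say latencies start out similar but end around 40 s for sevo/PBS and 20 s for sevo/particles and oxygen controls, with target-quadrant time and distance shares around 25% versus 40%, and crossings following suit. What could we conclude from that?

My first thought is whether the particles could change how the mice swim, since copper, selenium and quercetin are all biologically active. To halve latency through speed alone, they would have to make the mice swim roughly twice as fast, and I'd expect some sign of that from the start of training. More decisively, a faster mouse that doesn't know the location still puts about a quarter of its path in each quadrant. A 40% share of both distance and time means a directed search, so speed doesn't explain this, and the tracks will give me speeds anyway.

Next I wonder about the background treatments. Oxygen at 60% can stress a neonatal brain, separation from the dam is a stressor, and ultrasound that opens the blood–brain barrier can cause transient inflammation. But all groups get the oxygen, separation and ultrasound, and PBS covers the injection itself. The oxygen controls also learn well, so these steps aren't doing enough harm to obscure the comparison. They simply define the conditions under which it holds.

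That leaves the membrane coat and the core, either of which might dampen inflammation independently of quercetin. PBS can't separate those contributions, which limits what I can say about mechanism but leaves the effect of the whole formulation intact.

I would conclude that repeated neonatal sevoflurane impaired spatial learning and next-day memory in these juvenile males, leaving probe performance at chance, and that the particles, given with ultrasound, restored performance to about the oxygen-control level. That is a real behavioural rescue. Which component is responsible, whether ultrasound is necessary and whether the benefit lasts are questions for follow-up work.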